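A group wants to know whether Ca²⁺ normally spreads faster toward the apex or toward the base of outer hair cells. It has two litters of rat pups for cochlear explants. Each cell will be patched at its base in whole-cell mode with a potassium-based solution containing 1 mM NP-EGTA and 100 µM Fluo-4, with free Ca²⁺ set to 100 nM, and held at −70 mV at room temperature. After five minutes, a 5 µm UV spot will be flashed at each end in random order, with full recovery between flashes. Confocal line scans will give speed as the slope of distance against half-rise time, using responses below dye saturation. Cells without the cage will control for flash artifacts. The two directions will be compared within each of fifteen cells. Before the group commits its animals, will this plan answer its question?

Comparing both directions within each cell removes much of the variation between cells, and random order with full recovery guards against rundown favoring one end. Cage-free cells address flash artifacts, while avoiding saturation keeps half-rise times interpretable. Fifteen cells could reasonably reveal a large, consistent asymmetry. Whether it would be the cell's normal asymmetry depends on what carries the calcium during the measurement.

Most Ca²⁺ entering cytoplasm is quickly bound, so its spread is governed by the concentration, kinetics and mobility of buffers. Outer hair cells accumulate unusually large amounts of oncomodulin as they mature. This small, soluble protein can diffuse into a whole-cell pipette, and five minutes of dialysis will remove an uncertain share of it. Meanwhile, the pipette supplies other buffers. NP-EGTA has a dissociation constant near 80 nM, so at 100 nM free Ca²⁺, over 0.4 mM is unoccupied and ready to bind calcium outside the flash spot. Fluo-4 adds a fast, mobile carrier of its own.

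Would these changes cancel between directions? They might if they merely scaled both speeds, but a native difference could arise from unevenly distributed buffers or uptake sites. Added mobile buffers can carry calcium past such sites and conceal their effect. The pipette is also always at the base, where it exchanges contents first and acts as a continuing sink for released calcium. It could therefore create a directional difference. Equal speeds and unequal speeds would both be ambiguous, and the cage-free cells, being dialyzed too, would resolve neither.

Loading the cage and dye as membrane-permeant esters would retain native proteins and remove the pipette. It would sacrifice voltage clamp and still add some buffering, and adequate loading is not guaranteed. Those limitations, however, can be assessed in a few explants.

As written, the plan is unlikely to establish what happens normally. The group should pilot ester loading in unpatched cells, using the lowest workable load, and commit the remaining pups only if the directional result holds at a second loading level.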